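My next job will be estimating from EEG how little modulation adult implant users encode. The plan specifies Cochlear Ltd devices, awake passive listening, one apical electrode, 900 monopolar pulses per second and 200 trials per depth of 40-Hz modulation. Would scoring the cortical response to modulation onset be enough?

I'd underestimate encoding. In this setup, onset responses usually go undetected at 25–75% depth, while most users show sustained neural following at 50–75%. I need both from each recording, so I'll run Hotelling's T² on the onset waveforms and the complex 40-Hz Fourier coefficients.

The device can counterfeit following, which means everyone also needs full-depth runs at 34, 37, 40 and 43 Hz. I'll fit unwrapped phase lag in degrees against frequency, taking slope/360 as seconds of delay. I'll discard near-zero delays as artifact and keep responses at 30–50 ms.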